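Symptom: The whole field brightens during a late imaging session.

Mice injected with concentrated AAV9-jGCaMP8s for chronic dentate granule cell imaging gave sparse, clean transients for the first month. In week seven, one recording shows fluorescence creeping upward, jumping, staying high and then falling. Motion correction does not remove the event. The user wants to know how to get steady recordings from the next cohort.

Suspect a seizure. Slow indicators, including jGCaMP8s and GCaMP6s, can cause generalized and sometimes fatal seizures when strongly expressed in granule cells, typically at six to eight weeks. Deleting the frames leaves the animal's condition unchanged. Alert veterinary staff, check the cohort with 24–48 hours of EEG, EMG and video weekly, and report affected mice separately. For the next cohort, give up some sensitivity and use GCaMP6f at the lowest workable dose. Evidence for its safety is limited, so confirm it with EEG in a full-duration pilot with implants.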